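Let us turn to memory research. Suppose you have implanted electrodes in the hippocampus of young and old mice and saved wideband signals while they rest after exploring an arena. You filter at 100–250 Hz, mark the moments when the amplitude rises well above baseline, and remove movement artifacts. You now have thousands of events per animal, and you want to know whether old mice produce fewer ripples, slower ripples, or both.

What has your detector actually told you? It has told you that there was energy between 100 and 250 Hz. But a burst lasting a few cycles occupies a wide range of frequencies, so vigorous gamma at 85 Hz puts energy there too. Filter away its center, measure what remains, and you have apparently found a slow ripple. A sharper filter cannot save you, because that energy really is inside the band. If your age groups differ in gamma, you could wrongly conclude that their ripples differ.

So let the filtered envelope tell you when, and ask the raw signal how fast. Take an unfiltered second around each event, compute a time-frequency spectrum such as the Stockwell transform, and read it at the envelope's crest. With mains interference handled, look from about 60 Hz upward for a peak separated from slower activity by a clear dip. Count events peaking under 100 Hz on their own, and then compare the ages.

How many will that be? I cannot tell you for these mice, so plot each animal's peak frequencies. For doubtful events, measure the raw cycles. Crests 12 milliseconds apart mean about 83 Hz, whichever detector found them.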